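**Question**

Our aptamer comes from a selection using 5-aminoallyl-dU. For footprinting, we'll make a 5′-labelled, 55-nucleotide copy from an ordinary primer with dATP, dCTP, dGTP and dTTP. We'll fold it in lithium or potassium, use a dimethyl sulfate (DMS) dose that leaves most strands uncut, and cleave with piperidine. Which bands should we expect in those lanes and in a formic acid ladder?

**Best answer**

Most people would worry about overmethylation, but leaving most strands uncut takes care of that.

The other question is whether reactive chemistry will find an unintended target and create misleading products. Hot base can do this while coupling amino esters, scrambling their stereocentres, probably by removing protons. Such trouble requires a susceptible group. In DNA, aminoallyl-dU supplies one, giving bands in both DMS and formic acid reactions for reasons unknown, and throwing off the count.

Your copy, however, contains only the four natural bases, whatever its selection history. Expect A and G in the ladder, G in the DMS lanes, and gaps at C and T. Guanines that join quartets should fade in potassium relative to lithium. Number the bands from a distinctive purine cluster and score protection in the usual way.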